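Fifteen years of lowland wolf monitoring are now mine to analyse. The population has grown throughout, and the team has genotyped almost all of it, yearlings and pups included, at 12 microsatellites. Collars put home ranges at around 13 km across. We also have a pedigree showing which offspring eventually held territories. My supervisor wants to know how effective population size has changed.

First I'll split the records into three five-year generations. Each needs its resident offspring thinned before a full-likelihood sibship run in COLONY, using a first-degree relatedness threshold chosen by simulation.

It is tempting to widen the removal distance for the crowded final period. Theory says that removing more siblings raises Ne, yet with coverage like ours, a 25 km cutoff could leave me roughly 40% below a 10 km one. I could erase real growth. I'll therefore thin pairs within 13 km throughout, and show 10 and 25 km as separate series with sample sizes. Differences between cutoffs are never trends.

This behaviour is neither well explained nor widely confirmed, so our pedigree must be the judge. I'll calculate Ne = (kN − 1)/(k − 1 + V/k), where N counts territorial adults, and k and V are the mean and variance of lifetime offspring gaining territories, from completed lives only. Because later years dominate each sample, I'll benchmark against those years. The distance I keep should track this figure, and roughly the pack count, across all three periods.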